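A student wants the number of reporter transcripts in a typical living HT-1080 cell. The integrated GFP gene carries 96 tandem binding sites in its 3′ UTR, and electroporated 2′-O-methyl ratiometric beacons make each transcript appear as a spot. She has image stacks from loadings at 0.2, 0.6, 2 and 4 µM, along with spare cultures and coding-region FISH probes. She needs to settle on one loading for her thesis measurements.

A spot count is the product of how many transcripts exist and what fraction are detected, and beacon dose can raise both. Ignoring false spots, write

count(c) = N × g(c) × d(c),

where c is dose, N is undisturbed abundance, g is the fold change caused by probe, and d is detection efficiency. Choosing the highest count therefore risks choosing an inflated g.

FISH in the same cells sees N × g transcripts. Dividing matched spots by FISH spots cancels g, so this ratio measures detection and says nothing about perturbation. She should obtain it at five hours, widening her series to about 0.05-5 µM, and find its plateau.

Estimating g requires cells electroporated without probe. She should divide the loaded cells' quantitative RT-PCR value by theirs, at imaging time and at 24 hours, and do likewise for protein by flow cytometry.

The right dose is the lowest on the plateau with both ratios near one. Roughly 0.4-0.8 µM may suffice, while about 1.6 µM upward can raise expression. These boundaries rest on little evidence and vary by line.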